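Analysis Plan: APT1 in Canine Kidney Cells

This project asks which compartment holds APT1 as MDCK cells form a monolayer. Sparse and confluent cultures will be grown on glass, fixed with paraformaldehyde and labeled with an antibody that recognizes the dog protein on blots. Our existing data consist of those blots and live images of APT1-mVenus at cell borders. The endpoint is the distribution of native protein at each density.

Because mild detergent can leave native APT1 undetectable, we will substitute antigen retrieval for permeabilization. Fixed cells will receive 5% SDS in 10 mM Tris base, 1 mM EDTA, pH 9.0, for 30 minutes, then 95°C for 5 minutes, with thorough washing before blocking and labeling. We anticipate predominantly mitochondrial staining and will score it against TOM20. Border fluorescence probably reflects the mVenus tag and will not guide optimization. Since this approach has not worked uniformly across labs, we will run Triton alongside it and score only staining that knockdown abolishes.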